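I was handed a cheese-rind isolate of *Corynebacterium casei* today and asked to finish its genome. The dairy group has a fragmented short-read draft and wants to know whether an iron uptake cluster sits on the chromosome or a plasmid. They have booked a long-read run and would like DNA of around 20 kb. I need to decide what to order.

Most people would reach for beads, but in the related *C. glutamicum* those can leave 2–8 kb pieces, and detergents alone can fail. Zymolyase with detergents can release about 20 kb there. Its yeast glucan target is missing, but the preparation also contains protease, which may explain this. I'll try 30 units in 2 ml of lysis buffer with 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80, at 50°C for 30 minutes and then 37°C for 3 hours. It's unproven in my species, so I'll pilot it with and without enzyme and compare on a gel.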